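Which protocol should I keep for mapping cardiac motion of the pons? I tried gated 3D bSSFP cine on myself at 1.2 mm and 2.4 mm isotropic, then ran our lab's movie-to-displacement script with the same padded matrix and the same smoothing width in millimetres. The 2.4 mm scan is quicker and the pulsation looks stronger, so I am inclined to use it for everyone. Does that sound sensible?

Keep 1.2 mm for everyone, or choose one faster setting no coarser than 1.8 mm. Stronger apparent pulsation at 2.4 mm should make you suspect bias.

If your script uses phase-based optical flow, it works from brightness changes. Large voxels straddling the pons and nearby fluid may turn signal fluctuations into extra displacement, so you cannot count on them merely diluting motion. Your padding and smoothing do not rule this out.

Neither the mechanism nor the size of the effect is settled. Repeat both scans and see whether the gap between protocols exceeds the gap between repeats.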